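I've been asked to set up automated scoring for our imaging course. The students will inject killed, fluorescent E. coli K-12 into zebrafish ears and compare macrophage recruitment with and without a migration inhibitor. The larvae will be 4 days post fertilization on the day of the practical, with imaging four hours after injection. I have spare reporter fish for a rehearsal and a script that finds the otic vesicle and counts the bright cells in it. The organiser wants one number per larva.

A quick run of that script could report almost no recruitment in a larva whose ear is ringed with macrophages. At four days they enter the vesicle less readily and build up in the tissue outside. Both treatments might score low, and the class would wrongly decide that the inhibitor does nothing.

I'll first ask whether we can have three-day larvae, which suit an interior count. If we can't, the script has to measure the vesicle plus a band around it.

The evidence for this behaviour is qualitative and comes from Mycobacterium marinum, so I shouldn't assume killed E. coli act identically. At the rehearsal I'll film a few larvae from one to five hours after injection, with plenty of surrounding tissue in view, and watch where the cells end up.

I have no validated band width to borrow. I'll inject untreated wild types with bacteria or buffer and plot macrophage density against distance from the wall. The point where the two curves meet will be my outer edge. I'll write that distance into the script before anyone compares treatments, and make sure the students' imaging settings capture all of it.

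The script will save the interior count, the band count and their sum. That sum is the number the organiser gets.

The band will also contain resident macrophages and cells attracted by the puncture. Cropping them out would lose real recruits too, so each treatment needs its own buffer-injected larvae. Net recruitment will be the mean sum with bacteria minus the mean sum with buffer, calculated separately for inhibitor and vehicle.

Finally, I'll rerun the comparison with the band a little narrower and a little wider to see whether the conclusion holds. I'll also have the script flag empty vesicles, so that students look around those ears before deciding that no macrophages came.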